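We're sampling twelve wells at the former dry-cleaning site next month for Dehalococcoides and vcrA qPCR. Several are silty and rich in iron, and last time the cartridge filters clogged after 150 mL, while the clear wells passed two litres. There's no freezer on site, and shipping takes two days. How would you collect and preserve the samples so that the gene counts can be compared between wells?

I'd collect 1 L of unfiltered water from every well and have the lab filter it, where clogging is easier to manage. Pump at 100 to 200 mL/min from mid-screen until field readings and turbidity stabilise. Fill duplicate sterile bottles without headspace, since air precipitates iron and may have caused some of your clogging. Ship on wet ice the same day, early in the week, with a field blank and temperature logger.

Have the lab mix and filter each bottle on arrival through 0.2 µm PES, using several membranes where needed and pooling the extracts. Keep the silt and extract any prefilter too, because Dehalococcoides also attaches to particles.

If delivery could exceed 48 hours, filter all wells in line on site instead, using several cartridges for silty wells. Record the volumes, expel the water, add a DNA preservative compatible with the lab's extraction and ship cold. Even 150 mL is usually enough at populations relevant to remediation.

Iron and silt reduce DNA recovery and inhibit PCR, so request a soil extraction kit, a whole-cell recovery spike and a tenfold dilution check for every sample. Report copies per litre actually filtered, alongside turbidity, recovery and each well's detection limit, and treat twofold or threefold differences cautiously.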